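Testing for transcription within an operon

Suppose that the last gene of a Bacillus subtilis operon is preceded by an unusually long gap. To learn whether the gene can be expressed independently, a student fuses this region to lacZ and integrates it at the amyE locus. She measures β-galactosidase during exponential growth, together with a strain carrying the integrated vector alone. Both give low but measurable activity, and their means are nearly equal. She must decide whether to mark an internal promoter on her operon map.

Subtracting the vector reading assumes that the background survives cloning unchanged. Yet an insert may reduce read-through, destroy an accidental promoter at the cloning junction, or alter the stability or translation of the message. If background falls by about as much as a weak promoter adds, the two strains read alike. Replication cannot correct this bias. The proper zero is the same fragment with its promoters switched off, obtained as follows.

First, identify possible −10 elements on both strands, preferably by mapping transcript starts with primer extension or sequencing.

Second, disable each with a single substitution. For SigA, the Bacillus counterpart of sigma-70, replace the adenine at −11 with thymine or the thymine at −7 with adenine. Other sigma factors require other changes. Preserve length, junctions and regulator sites, and remember that divergent promoters sharing a −10 region may both be lost.

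Third, if several promoters face lacZ, prepare each single mutant and one lacking them all. Only the last is the baseline, because silencing one promoter may release its neighbor from interference.

Fourth, assay the intact, mutant and vector strains together in the same host background and medium.

Fifth, calculate activity as the intact mean minus the fully inactivated mean. With independent cultures, the standard error is √(SE_intact² + SE_inactivated²).

A reproducible fall on inactivation indicates a promoter, even when the intact fusion does not exceed the vector. Check that a transcript of the predicted length appears in vitro and vanishes with the mutation, although a very weak promoter may yield little. If expression does not fall, report no activity detected from those elements under those conditions. With neither mutants nor transcript evidence, the student's question remains unresolved.

The evidence for such background shifts is narrow and comes from E. coli, with the cause unsettled. Comparing the inactivated fusion with the vector reveals the shift in one's own system. That value should never be transferred to another fragment.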